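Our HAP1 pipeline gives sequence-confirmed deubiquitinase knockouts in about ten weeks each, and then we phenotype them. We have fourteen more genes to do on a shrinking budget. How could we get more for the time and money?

I'd phenotype edited pools first and clone only the genes that give you something. Most of your ten weeks probably goes on growing and validating clones, whereas HAP1 pools often reach 80% knockout and can be assayed within two to three weeks.

Before ordering, check all fourteen against HAP1 expression data and published essentiality screens. A HAP1 stock can lack a gene product you'd expect, though this varies between labs and may not affect your genes. Confirm the targets and their closest paralogues by RT-PCR in your own cells, beside a line that expresses them. Drop unexpressed genes, and move essential ones to siRNA or a selective inhibitor. Look for existing lines too, since another lab's knockout, or even one from Horizon, may cost less than your labour.

Run the rest as one batch, with two or three synthetic guides per gene delivered together as Cas9 RNPs, targeting a shared exon at or before the start of the catalytic domain. Include an AAVS1 control, with one of your finished knockouts as a benchmark. Estimate editing by Sanger sequencing and ICE at day 3 and again on assay day, because a falling score warns that knockouts are being outgrown. Freeze each pool early so you can return to it.

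Confirm hits with independent guides, then take two or three clones each. With efficient editing, screening a dozen is usually plenty, and genotyping straight from 96-well lysates saves expanding failures. Match ploidy to your controls, as HAP1 cells readily become diploid. Save antibodies and rescue with wild-type versus catalytically dead enzyme for these genes. You could plausibly screen everything and have clones for the best few in about four months.

The main risk is missing subtle phenotypes, so go straight to clones if a few wild-type cells would swamp your assay. Paralogues can also hide effects, making double knockouts worthwhile for pairs such as USP4 and USP15, provided your stock expresses both. Blot the partner in the clones you keep, since losing one can raise or lower the other. If your readout is growth, drug sensitivity or a sortable reporter, a small pooled lentiviral library with four to six guides per gene may be cheaper still, especially across many conditions.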